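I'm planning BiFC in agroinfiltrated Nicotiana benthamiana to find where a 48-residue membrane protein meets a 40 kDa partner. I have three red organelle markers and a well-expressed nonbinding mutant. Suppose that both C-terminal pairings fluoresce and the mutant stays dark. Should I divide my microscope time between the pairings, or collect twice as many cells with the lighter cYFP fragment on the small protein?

Best answer. Most people would worry about the YFP halves assembling by themselves, but a dark mutant control answers that.

I'd look instead at how much you are attaching to so little protein. An appendage beside a working surface can block it while everything else seems fine. A bulky tag on the adenosine A2A receptor's tail leaves antagonist binding intact but weakens signalling, probably by getting in the G protein's way.

Your working surface is whatever directs those 48 residues to a membrane, and even cYFP is nearly twice their mass. If it hides that signal, extra cells will only make you more confident of an incomplete map.

Divide the time. Two fluorescent pairings can show different organelles, though how often is unknown, and weight won't tell you which to trust. Set up six mixes, each pairing with each marker, at OD600 0.1 per strain. Image on day three, then vary the dose. Before ruling out any compartment, try N-terminal tags on the small protein too.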